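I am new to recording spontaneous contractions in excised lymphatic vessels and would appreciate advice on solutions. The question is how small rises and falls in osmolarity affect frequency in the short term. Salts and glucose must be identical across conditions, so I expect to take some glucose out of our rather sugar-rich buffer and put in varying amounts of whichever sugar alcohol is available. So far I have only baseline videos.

Choose mannitol and keep the exposure short. Sorbitol can cut frequency by up to about half in rat diaphragm without any osmotic change, so varying it confounds your comparison.

Because abundant glucose can also inhibit contractions, first compare yours with about 5 mM and pick a level that does not. Equilibrate there without mannitol. Next, establish how long an equal-osmolarity mannitol control behaves like glucose-only vessels, and finish baseline and testing within that period. Expect about 20 minutes for rat diaphragm with 16.5 mM glucose, and validate other tissues separately.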